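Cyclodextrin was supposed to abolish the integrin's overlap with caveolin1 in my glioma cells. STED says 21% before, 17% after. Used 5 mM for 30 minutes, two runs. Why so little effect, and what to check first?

Most likely, caveolin1 overlap just isn't very sensitive to cyclodextrin. Cholesterol extraction flattens caveolae, but much of the caveolin stays clustered in the membrane, and some of your overlap will be chance. With two runs, 21% and 17% may not really differ. I'd work through the following, starting with the images you already have.

1. Measure the chance overlap. Shift one channel by about 500 nm within the cell outline and rerun the analysis for each condition. If chance is 16%, you have removed most of the specific overlap. If it is 5%, most remains, and if it is about 20%, there was little association to begin with. Score adhesions separately, since crowding there inflates overlap.
2. Check that the treatment worked. Your 5 mM for 30 minutes is a standard but moderate dose, and serum blunts it. Confirm that you have methyl-beta-cyclodextrin, dissolve it fresh, and apply it to washed cells in serum-free medium at 37°C. Compare 0, 5 and 10 mM for 30 minutes, extending to 60 only if the cells stay spread. Fix immediately, and look for a clear cholesterol drop with filipin or an Amplex Red assay.
3. Check that caveolae were actually disrupted. Stain for cavin1, which should fall at caveolin spots, though flat caveolae can retain it. If cavin1 leaves and the integrin stays above chance, the integrin may be associating with flat caveolin assemblies, which would be a legitimate result once you exclude the next two possibilities.
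4. Make sure you are scoring the surface. Both proteins can share endosomes, which 2D STED may superimpose on the plasma membrane. Use thin cell edges or membrane sheets, or stain an extracellular integrin epitope before permeabilizing.
5. If the overlap beats chance, label clathrin as a third color. Some integrins occupy clathrin lattices, which survive cyclodextrin and often adjoin caveolae, so they can look caveolar even against a shifted control. Score caveolin spots individually, near and far from clathrin, trying several cutoffs around 100 to 150 nm from its edge since none is validated. Treat overlap found only beside clathrin as unproven.

For the next run, include cholesterol-loaded cyclodextrin as a control, and avoid going much above 10 mM, because retraction and adhesion loss will move the integrin anyway. If the result stays ambiguous, knock down cavin1 as a more specific test of whether caveolae are needed, allowing for the accompanying fall in caveolin1 when you calculate chance overlap.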